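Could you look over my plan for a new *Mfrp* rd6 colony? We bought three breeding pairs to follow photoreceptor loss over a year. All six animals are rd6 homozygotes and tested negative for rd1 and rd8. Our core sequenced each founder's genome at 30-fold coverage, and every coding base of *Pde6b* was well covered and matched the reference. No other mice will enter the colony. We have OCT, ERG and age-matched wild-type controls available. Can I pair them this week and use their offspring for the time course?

A hasty answer would wrongly hold up your breeding for another genotyping test. You can pair these mice this week.

The reason one might hesitate is that a purchased rd6 colony can carry *Pde6b* rd10. That mutation is in exon 13, so the exon 7 assay for rd1 misses it. Two carriers produce about one-quarter homozygous pups, which can lose the outer nuclear layer by six weeks and make MFRP loss look far more damaging than it is. Founders whose exon 13 has never been read therefore need their own rd10 test.

Yours have had it read. Well-covered reference sequence throughout the *Pde6b* coding region includes the rd10 site, c.1678, in every founder. They have no rd10 allele to pass on, and a separate amplicon would repeat what you already know.

Proceed in the usual way:

1. Record each founder's genotypes with its animal number, and store some of its DNA.
2. Set up the three pairs and record the parents of every litter.
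3. Take OCT scans at four and six weeks as the first points of your time course. Expect a thinner outer retina than in controls, with the outer nuclear layer still present.
4. Continue OCT and scotopic ERG at fixed ages through the year. Keep retinal location, dark adaptation and housing light the same for mutants and controls.
5. Average the two eyes of each mouse, and compare the groups over time with a model that accounts for litter and repeated measurements.
6. Review scans as they come in, as you would in any colony, and follow up any subset with detachment or severe thinning.

With these founders, you can read gradual photoreceptor loss in the offspring as the rd6 phenotype. The rd10 question would return only if you later brought in an untested animal.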